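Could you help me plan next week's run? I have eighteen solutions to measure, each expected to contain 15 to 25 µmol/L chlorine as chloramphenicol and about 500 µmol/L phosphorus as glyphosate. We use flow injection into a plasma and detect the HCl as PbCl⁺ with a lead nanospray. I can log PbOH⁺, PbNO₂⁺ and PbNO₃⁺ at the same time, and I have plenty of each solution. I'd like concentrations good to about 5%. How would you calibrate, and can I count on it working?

Base any correction on the response to added chlorine. In this mixture, expect the reagent ions to lose nearly a third at the apex while the PbCl⁺ area loses about a tenth. Scaling by the dip would put you roughly 30% high.

1. Spray 1 mmol/L lead nitrate and set plasma oxygen to 90 mL/min.
2. Inject clean solvent and your sample matrix, each with and without 20 µmol/L added chlorine as chloramphenicol. Keep dilution equal within each pair.
3. Subtract each unspiked area from its spiked partner, so chlorine already present cannot conceal suppression.
4. Divide the matrix difference by the solvent difference.
5. If the ratio differs from one by more than your error budget allows, use standard addition or matrix-matched standards. You can also dilute and measure the ratio again.
6. Subtract the reagent blank. Include a glyphosate-only blank, since standard addition also counts any chlorine impurity.

Is it sure to work? No. It costs extra injections and hasn't been shown to give more accurate concentrations than scaling. The gap itself is known from only one instrument. PbH₂PO₄⁺ may still ionize HCl, or the gap may come from chlorine impurity and from comparing an apex with a whole peak. I recommend spiking because it is workable under either explanation. Include an independently prepared control in the same matrix to see whether you reach 5%.

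If you want to consider scaling, first run 0, 10 and 20 µmol/L added chlorine in solvent and matrix, in triplicate. Use flat-topped injections and read both signals on the same plateau. If the matrix-to-solvent slope ratio clearly exceeds the fraction of reagent ions remaining, the gap survives both artifacts and you shouldn't scale, though this won't tell you which ion reacts. If both fall equally, scale only plateau readings in that matrix. If neither falls, calibrate normally with blanks subtracted.

For next week's peak areas, run the spiked pairs first and budget time for standard addition.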